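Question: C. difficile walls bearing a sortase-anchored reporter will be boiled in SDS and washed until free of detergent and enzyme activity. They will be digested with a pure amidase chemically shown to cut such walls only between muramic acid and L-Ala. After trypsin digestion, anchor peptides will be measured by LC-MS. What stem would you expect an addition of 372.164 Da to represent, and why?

Model answer: Contamination by unanchored reporter is the first concern, but boiling in SDS strips away protein that is not covalently attached.

The subtler issue is assigning a structure by mass, since isomers are liable to be read as whichever one was anticipated. This mass fits both a complete tripeptide and a tetrapeptide without its first alanine. When intact cells are treated with the presumed amidase CD27L, the second reading is the likelier, with D-Glu first and alanine last, and fragment ions are needed to establish it.

For that isomer to arise, however, something must cut after L-Ala: either a lysin with uncertain specificity or a cellular enzyme. These walls have no enzyme activity, and this amidase's only cut is known directly. The released stems therefore keep their first residue. Assign the mass in the usual way, to the tripeptide of alanine, glutamate and meso-diaminopimelate that begins with L-Ala.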